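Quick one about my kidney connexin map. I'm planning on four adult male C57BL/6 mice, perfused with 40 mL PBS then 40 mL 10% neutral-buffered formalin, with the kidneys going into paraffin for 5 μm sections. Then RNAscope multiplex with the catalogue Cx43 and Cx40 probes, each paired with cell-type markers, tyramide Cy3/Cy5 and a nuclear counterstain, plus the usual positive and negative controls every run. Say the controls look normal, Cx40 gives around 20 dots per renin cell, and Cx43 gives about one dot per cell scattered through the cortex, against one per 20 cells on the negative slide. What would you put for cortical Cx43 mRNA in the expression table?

RNAscope typically tiles a transcript with about 20 probe pairs, and only a few need to bind to produce a visible dot. Each dot represents roughly one transcript, and that redundancy makes the count fairly tolerant of differences in probe binding and of partial RNA fragmentation in paraffin sections.

Could a weak Cx43 probe be making abundant message look scarce? It would have to miss most of its targets altogether, which is unlikely for a catalogue probe of this design. Your positive controls and 20 Cx40 dots per renin cell would also show that the RNA is preserved and accessible and that amplification works. Meanwhile, one dot per cell is about 20 times your negative background, so background explains only around 5% of the signal.

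I'd enter "Low, diffuse cortical expression, about 1 dot per cell (negative control about 0.05)." If the dots don't concentrate in any of your marker-positive populations, add "no evident enrichment in the cell types examined."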